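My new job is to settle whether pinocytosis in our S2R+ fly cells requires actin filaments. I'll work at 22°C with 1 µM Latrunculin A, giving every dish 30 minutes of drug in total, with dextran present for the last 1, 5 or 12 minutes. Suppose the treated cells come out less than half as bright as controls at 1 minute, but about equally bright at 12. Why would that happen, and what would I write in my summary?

I should take the 1-minute result as my measure of entry and test efflux separately. What I image is the dextran that came in minus the dextran that left. Untreated cells of this line return fluid quickly, and can shed about 40% of a preloaded signal in 5 minutes. Latrunculin slows that exit too, so treated cells take in less but keep more, which hides the entry defect as the pulse lengthens.

I can't assume that retention explains all of the catch-up. My 12-minute dishes meet dextran after 18 minutes of drug, and my 1-minute dishes after 29, which might also contribute. Nor is 1 minute known to be free of efflux.

For exit, a workable test is to load cells for 2 hours, chase in probe-free medium with drug or vehicle for increasing times, then fix and measure the remainder. I'll pick a pH-insensitive dextran, because acid quenching of FITC can look like loss. Fluid loaded that long may leave at a different rate from fresh fluid.

With those readings, my summary would say that entry depends substantially on actin.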